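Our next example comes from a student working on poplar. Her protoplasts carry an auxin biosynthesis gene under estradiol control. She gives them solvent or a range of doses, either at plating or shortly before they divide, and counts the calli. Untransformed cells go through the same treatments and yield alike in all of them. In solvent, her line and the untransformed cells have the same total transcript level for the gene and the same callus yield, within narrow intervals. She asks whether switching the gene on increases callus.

Can she simply compare induced wells with solvent wells? Think about when that would mislead her. Some inducible lines make enough product without inducer to change how the cells grow. The solvent well is then already a low dose, and dividing by it removes part of the gene's effect. You would recognize such a line by extra transcript and altered callus yield relative to wild type before any estradiol went in.

She has measured both, and both match. The intervals are narrow, so we are not mistaking noise for agreement. Her solvent wells are a true baseline. Estradiol also leaves the untransformed cells unaffected, so the chemical alone does not explain a response.

She should therefore go ahead in the ordinary way. She divides calli by protoplasts plated, then compares each dose with the solvent wells treated on the same day. She uses each independent isolation as a block and corrects for the number of comparisons. A ratio convincingly above one means that induction promotes callus in this line at that dose and time.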